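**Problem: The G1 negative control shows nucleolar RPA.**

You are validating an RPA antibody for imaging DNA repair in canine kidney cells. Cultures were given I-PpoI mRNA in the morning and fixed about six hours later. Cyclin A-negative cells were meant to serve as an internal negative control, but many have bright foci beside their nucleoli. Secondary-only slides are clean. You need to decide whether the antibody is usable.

**Likely cause:** The sample may be too late for G1 to serve as a negative. In human lines, rDNA resection is mostly limited to S/G2 for 2 hours, then appears in G1 at around 4 hours. Repeated cutting is a suggested, unproven reason. Diluting the antibody until G1 looks blank could therefore erase real signal.

**Remedy:** Change the fixation time first. Collect coverslips 0, 1, 2, 4 and 6 hours after transfection, since dog cells may follow another schedule. With only one coverslip, try 2 hours.

Use catalytically inactive I-PpoI as the negative control that sets your threshold. Score internal and peripheral nucleolar foci, then graph the proportion of damaged cells that are positive in each Cyclin A class. Evaluate the antibody as soon as S/G2 signal clears background and both classes show similar γH2AX.

**Confirmation:** G1 cells that start negative and turn positive later are consistent with delayed resection. Keep the antibody if the foci also weaken after CtIP depletion and are accompanied by phosphorylated RPA2 Ser4/Ser8.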